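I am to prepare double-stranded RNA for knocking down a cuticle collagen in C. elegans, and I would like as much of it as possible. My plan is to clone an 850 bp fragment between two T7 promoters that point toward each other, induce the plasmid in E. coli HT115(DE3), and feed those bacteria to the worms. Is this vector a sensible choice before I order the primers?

Promoters that face each other do cost yield when T7 transcription happens in a single tube in vitro. There, pointing them outward, each into its own target copy, gives roughly three to seven times more duplex.

My RNA, however, will be made inside HT115(DE3). In those cells, for targets of about 260–1,500 bp, the inward pair equals the outward design or gives up to about double. At 850 bp I would gain nothing by rebuilding. I'll order the primers and clone into the usual vector.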